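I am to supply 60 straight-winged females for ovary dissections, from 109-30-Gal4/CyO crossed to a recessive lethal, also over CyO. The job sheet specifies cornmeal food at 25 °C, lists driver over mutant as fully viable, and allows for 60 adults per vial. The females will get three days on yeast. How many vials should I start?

My estimate will treat a ready-made tool as a normal chromosome. Engineered stocks can carry damage unrelated to their job, and this one does: 109-30-Gal4 sits in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608. With that partner I would get about zero straight-winged adults.

For such a loss, though, the two chromosomes must fail to cover each other's defects. My pair is fully viable together, so they complement and ordinary ratios apply.

CyO homozygotes die, leaving one third of adults straight-winged. That is 20 per vial, of which 10 should be female. Six vials will give 60 on average, so I'll start eight to cover everyday variation.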